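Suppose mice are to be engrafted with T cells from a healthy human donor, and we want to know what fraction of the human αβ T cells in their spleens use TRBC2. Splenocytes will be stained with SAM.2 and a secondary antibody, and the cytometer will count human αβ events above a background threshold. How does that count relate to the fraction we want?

The stain is indirect SAM.2, which scores fewer healthy human T cells than JX1.1. With true fraction p and detection probability d, you observe dp. Normalizing to single positives gives dp/(dp + 1 − p), still low whenever d < 1. Co-staining TRBC1 exposes the missing p(1 − d) as double negatives.

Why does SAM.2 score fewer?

It stains TRBC2+ lines more dimly. Weak binding or unsuitable conditions are possible, unproven causes.

Results differ between labs, so check healthy donors, then engrafted spleens. Count with a dual stain that resolves nearly all αβ cells into two single-positive clusters.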